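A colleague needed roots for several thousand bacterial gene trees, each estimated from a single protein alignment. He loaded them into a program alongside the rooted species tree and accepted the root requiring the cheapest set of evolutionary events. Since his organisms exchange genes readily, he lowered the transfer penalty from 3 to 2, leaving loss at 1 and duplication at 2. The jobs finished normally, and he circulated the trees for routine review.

The penalty should have gone up to 5, which improves rooting even where exchange is common. Cheap transfers may let wrong roots fit too easily, though that explanation is untested. More importantly, tree error misleads reconciliation, and abundant transfer shifts its roots toward terminal branches despite tuning. He should first apply minimal ancestor deviation, minimizing the root mean square of 2d(a,i)/d(i,j) − 1 over all leaf pairs (a, their ancestor; d, path length), then count transfers by reconciliation. Only families under about 0.05 per leaf, or 0.1 with near-perfect trees, warrant rerooting at 1/2/5.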